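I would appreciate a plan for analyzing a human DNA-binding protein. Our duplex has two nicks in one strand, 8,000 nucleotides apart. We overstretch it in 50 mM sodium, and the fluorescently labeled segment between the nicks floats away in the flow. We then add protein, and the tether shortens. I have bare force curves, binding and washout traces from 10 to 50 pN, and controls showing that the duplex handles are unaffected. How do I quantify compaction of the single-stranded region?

You can use the ordinary comparison of bare and coated DNA. That comparison misleads when a peeled complement stays attached and protein couples it to the loaded strand, so that both stretch less under a shared load. Your complementary segment floated away before protein arrived. Nothing remains to share the tension in that region, and its shortening reflects a change in the strand itself.

1. Subtract the extension of the handles at each force and divide the remainder by 8,000 to obtain extension per nucleotide.

2. Establish your baseline by fitting the bare curves to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Using kT = 4.11 pN·nm, you should find a contour length L near 0.565 nm/nt, a persistence length p near 0.72 nm and a stretch modulus S near 800 pN.

3. Subtract the plateau extension with protein from the bare extension at the same force. This is your compaction. Average it over independent tethers and plot it against force, expecting smaller values as tension rises.

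4. Find out how fully the strand is coated. Fit washout for koff and association for kobs, then calculate kon = (kobs − koff)/c at your protein concentration c. The occupied fraction is c/(c + koff/kon). Do this at each force, and raise the concentration if needed, so that sparse binding is not mistaken for weak compaction.

5. Let the protein equilibrate at your highest force, then release quickly enough that coverage barely changes. Fit that curve with the same model. A lower L indicates length taken up by the protein, while a change in p indicates altered apparent stiffness.

6. Treat any part of the release curve below about 10 pN separately. Bare DNA forms secondary structure there, and a protein that disrupts it can lengthen the tether.

Report the compaction per nucleotide together with force, buffer, occupancy and the fitted parameters.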